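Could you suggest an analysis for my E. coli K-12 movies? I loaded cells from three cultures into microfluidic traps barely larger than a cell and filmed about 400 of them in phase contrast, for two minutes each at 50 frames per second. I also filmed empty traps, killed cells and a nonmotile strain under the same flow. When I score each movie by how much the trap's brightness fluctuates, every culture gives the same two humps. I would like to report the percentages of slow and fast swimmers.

Follow each cell's motion through time before you assign it to a class. In traps this tight, a good swimmer can alternate between vigorous movement and long slow spells. If you happened to film mostly a slow spell, it lands in your lower hump. The hump's weight then overstates the slow fraction, and every replicate repeats the error.

1. Extract each trap's mean intensity per frame. In a sliding 5-second window, calculate M(t) = SD(window)/SD(empty trap), where SD is the standard deviation. Plot individual traces and look for cells that visit both levels.

2. Process the killed and nonmotile controls identically. Do not use them to filter cells beforehand, since that could remove about half the lower hump.

3. Pool the windows, giving each cell equal weight. If there are two modes, fit two Gaussians and place the threshold where their weighted densities cross. Otherwise, report the continuous distribution.

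4. For each cell, find q, the fraction of windows below threshold, and the lengths of its slow spells. Call it persistently slow above 0.9, persistently fast below 0.1, and switching in between. These cutoffs are untested, so vary them and the window length.

5. Report all three fractions with the two-minute observation time. For two percentages, use persistently slow and capable of fast swimming. Give mean q separately as time spent slow, and say how many persistently slow cells resemble the nonmotile controls.

6. Repeat on the first 30, 60 and 90 seconds. If the persistently slow fraction is still falling at two minutes, call it an upper bound and film longer.

7. Obtain intervals by resampling cultures and cells, because overlapping windows are dependent.

The size of the bias is not well established, so compare this result with your whole-movie estimate. Any claim about free swimming will also need unconfined tracking.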